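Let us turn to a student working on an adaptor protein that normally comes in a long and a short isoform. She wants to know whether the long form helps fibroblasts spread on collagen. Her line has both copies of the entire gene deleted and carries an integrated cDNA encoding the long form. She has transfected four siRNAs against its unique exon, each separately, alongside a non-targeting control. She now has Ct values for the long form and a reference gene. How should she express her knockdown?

In cells making both isoforms, we would measure both, because an siRNA matching just one often pushes the other up or down and alters their ratio. But look at her cells. The native gene is gone, and the cDNA supplies only the long form, so there is no short form to move. The ordinary calculation is right. She subtracts the reference Ct from the target Ct, subtracts the same difference for the control, and reports 2^(−ΔΔCt) as the fraction remaining. Then she compares that fraction with spreading across her four siRNAs.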